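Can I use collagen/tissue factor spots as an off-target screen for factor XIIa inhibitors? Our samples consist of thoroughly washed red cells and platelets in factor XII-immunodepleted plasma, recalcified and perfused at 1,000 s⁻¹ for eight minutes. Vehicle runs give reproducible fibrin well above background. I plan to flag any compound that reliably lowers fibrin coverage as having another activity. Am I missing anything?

Your screen is sound, because the plasma has had its factor XII removed. With the intended target missing, a reproducible loss of fibrin points to some other activity.

The same rule could wrongly reject good compounds in ordinary donor blood. During brief arterial perfusions, factor XIIa can contribute substantially to fibrin on immobilised tissue factor, making that coating a useful efficacy surface. Experience varies between labs, so anyone using normal blood should test for this with corn trypsin inhibitor (CTI). Your reconstituted samples lack that contribution.

Run each compound beside solvent-matched vehicle, using the same cells and plasma lot. Include CTI at 40 µg/mL as a routine negative control, which should do nothing in properly depleted material. Use inactivated factor VIIa at 1 µM to show that you can detect inhibition.

Subtract compound coverage from vehicle coverage and flag reductions that repeatedly exceed the scatter between vehicle runs. Then inspect the platelet images and test flagged compounds against other coagulation proteases.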